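How could an antibody detect a band in cell extract, but miss each purified protein in that band? A nanobody that recognises paired histones H2A and H2B does just this. The two probably reunite on the blot, whereas separate lanes keep them apart. Testing components singly can erase a property that depends on their association.

**Exercise**

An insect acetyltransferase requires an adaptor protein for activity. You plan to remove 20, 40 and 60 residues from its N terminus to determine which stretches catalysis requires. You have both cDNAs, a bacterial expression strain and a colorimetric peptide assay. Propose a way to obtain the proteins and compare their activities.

**Solution**

Enzyme and adaptor, like the histones, function as a pair. A fragment produced singly might lose its productive shape, and you would map too much of the protein as essential.

Histones can be reunited late, but an enzyme truncation may not be so forgiving. It can bind its purified partner and do nothing, although it is active if synthesised alongside that partner, which probably prevents aggregation. The uncut enzyme may tolerate either treatment and conceal the problem. Whether this happens with the insect protein needs checking.

Give every construct a C-terminal tag and co-express it with the adaptor. Collect unaggregated complexes by gel filtration, and prepare separately purified mixtures alongside. Saturate with adaptor and normalise to full-length enzyme from the matching route. Score a stretch as unnecessary for catalysis even if only the co-expressed deletion works.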